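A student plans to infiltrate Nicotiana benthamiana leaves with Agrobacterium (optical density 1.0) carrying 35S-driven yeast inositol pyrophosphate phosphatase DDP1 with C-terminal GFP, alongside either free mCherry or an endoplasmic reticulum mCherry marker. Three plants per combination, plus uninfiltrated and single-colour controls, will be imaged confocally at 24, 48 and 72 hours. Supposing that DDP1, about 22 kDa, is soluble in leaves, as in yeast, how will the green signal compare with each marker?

Let's draw an epidermal cell, with a huge vacuole pressing the cytoplasm into a thin rim, and ask how our fusion differs from its comparators. Free mCherry is about 27 kDa, while DDP1-GFP is about 49 kDa, so their nuclear entry won't match exactly. However, a fusion that size generally still passes through nuclear pores, and we are allowing it many hours. We might see a different nuclear-to-cytoplasmic ratio, but exclusion is unlikely.

Could the C-terminal GFP hide a targeting signal? That would matter if DDP1 depended on a terminal peroxisomal signal, a retention motif or a tail anchor. We have no reason to suspect one in this soluble yeast enzyme, and a luminal ER retention motif would also need a signal peptide to matter.

We might also assume that optical blur affects both comparisons equally. In fact, it makes the ER and the surrounding cytosol look alike in the thin rim, so both markers may overlap green in a mid-cell section. Cortical and nuclear planes readily separate them, and our single-colour and uninfiltrated controls cover bleed-through and autofluorescence.

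We therefore expect green to closely follow free mCherry in the peripheral cytoplasm, transvacuolar strands and nucleoplasm, leaving the vacuole dark. The ER marker should show a sharp cortical network and a ring around the nucleus, while green fills the spaces in that network and the inside of the ring. Signal may be faint at 24 hours and stronger at 48 to 72, with the same pattern.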